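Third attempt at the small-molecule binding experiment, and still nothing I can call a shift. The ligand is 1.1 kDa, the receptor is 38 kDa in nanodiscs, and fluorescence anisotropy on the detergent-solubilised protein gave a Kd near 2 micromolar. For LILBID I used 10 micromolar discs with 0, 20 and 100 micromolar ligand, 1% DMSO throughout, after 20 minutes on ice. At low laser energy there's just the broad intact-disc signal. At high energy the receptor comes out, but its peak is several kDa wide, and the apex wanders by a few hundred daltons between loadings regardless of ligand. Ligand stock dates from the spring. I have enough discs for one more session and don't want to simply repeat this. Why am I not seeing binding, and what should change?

Most likely, the energy that frees the receptor also strips off the ligand. If your Kd holds, occupancy should be about 85% and 98%, so retained ligand would shift the apex by roughly 1 kDa, more than your scatter. Partial retention would be hidden by variable lipid adducts. More ligand or longer incubation is unlikely to help.

Before using the session, check the two other plausible causes:

- The receptor may not bind in discs, or lipid may be soaking up the ligand. Repeat the anisotropy in your LILBID buffer with 1% DMSO, using empty discs and an unlabelled competitor as controls. A small-volume plate needs little material.
- The stock may have degraded or precipitated. Check it by LC-MS or make it fresh.

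If binding in discs fails while detergent-solubilised receptor still binds, fix the reconstitution first. If it works, you already have your binding evidence, and I would use LILBID only if you need the mass shift itself.

In that case, compare just 0 and 100 micromolar ligand in alternating loadings, at least three each, at the lowest energy that releases receptor. Compare centroids, using the scaffold peak as an internal reference, and include a nonbinding analogue if you have one.

Should that show nothing, move to native nanoelectrospray of detergent-solubilised receptor, which can readily resolve 1.1 kDa. If you later make new discs for LILBID, DMPG tends to leave fewer adducts on the scaffold than PC lipids and may narrow the receptor peak too, but recheck binding in that lipid. A negative LILBID result would not disprove binding.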